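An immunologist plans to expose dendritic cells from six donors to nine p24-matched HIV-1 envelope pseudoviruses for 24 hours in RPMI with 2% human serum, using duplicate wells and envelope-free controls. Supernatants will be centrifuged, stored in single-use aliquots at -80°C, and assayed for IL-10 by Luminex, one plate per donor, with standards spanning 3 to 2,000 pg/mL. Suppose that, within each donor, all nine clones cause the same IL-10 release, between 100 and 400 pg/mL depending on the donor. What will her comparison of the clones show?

Since secretion is identical within each donor, a wrong answer would be an apparent clone difference introduced after the cells had released their IL-10. To survive comparison across six donors, that error would have to follow the same clone repeatedly while leaving the standards and envelope-free controls looking normal.

Working backwards, the last opportunity is the bead assay. Human serum can contain antibodies that bridge assay reagents, and sample matrix can alter recovery relative to the standards. However, the serum is only 2% and is common to all nine conditions, so any bias should move them together. A false ranking would require something in a particular virus stock to alter IL-10 detection by tens of percent. HIV envelope has no expected affinity for the assay antibodies, and diluted stocks made in the same way should have very similar matrices. Concentrations of 100 to 400 pg/mL also lie comfortably inside the standard curve, away from both the detection floor and saturation.

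One step earlier is plate loading. If each clone always occupies the same position, drift in timing or washing could follow its identity without disturbing the standards. Yet nine clones in duplicate take only eighteen wells, and drift across so few is likely to be a few percent, below ordinary assay scatter. Varying the layout removes even that. Larger plate-to-plate differences merge with the donor effect and cancel in within-donor comparisons, while single-use aliquots give every sample the same freezing history.

Her comparison should therefore show no consistent difference among the nine clones. Each donor's readings will cluster around that donor's own level, with scatter of roughly 10 to 20%, and the apparent order of clones will shuffle between donors. Analysed with donor as the blocking factor, the data should correctly show substantial donor variation and no clone effect.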